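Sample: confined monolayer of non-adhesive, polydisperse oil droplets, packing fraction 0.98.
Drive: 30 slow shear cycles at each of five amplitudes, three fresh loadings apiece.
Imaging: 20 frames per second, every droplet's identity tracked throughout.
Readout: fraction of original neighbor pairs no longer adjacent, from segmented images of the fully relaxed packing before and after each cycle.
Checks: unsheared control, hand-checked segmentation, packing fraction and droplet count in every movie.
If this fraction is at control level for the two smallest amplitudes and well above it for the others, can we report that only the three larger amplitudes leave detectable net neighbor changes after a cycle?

The fraction pools many neighbor pairs, so what could a control-level value conceal? Small droplets may switch neighbors more readily than large ones, and droplets near a wall may behave differently from those in the middle. A few local events could therefore sit within the background. That would undermine a claim that nothing ever rearranges, but the proposed wording concerns detectable changes, and the unsheared control supplies that background.

Are all unchanged pairs alike? Some stay together throughout, while others may separate at peak strain and reunite on the return. Images taken before and after cannot distinguish these histories. They do not need to, since neither history leaves a net change after a cycle.

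Is the first cycle interchangeable with the thirtieth? A fresh packing can rearrange early and then settle into reversible motion, so sampling only late cycles could mislead. Here every cycle is measured, and an early excess would be part of the readout. The stated outcome is that the two small amplitudes are at control level, with no initial cycles discarded.

Could the samples differ in something besides amplitude? At a packing fraction of 0.98, coalescence or droplet loss could alter adjacency, and a slightly looser loading might yield sooner. However, packing fraction and droplet count are checked in every movie, identities are tracked throughout, and three fresh loadings keep one unusual packing from deciding the result.

Contacts also differ in how easily they are recognized, since very short shared edges can flicker during segmentation. The hand checks and unsheared control address that error. Comparing fully relaxed packings also prevents lingering deformation at large amplitudes from being counted as lasting rearrangement.

Given that outcome, you can report that, of the five amplitudes tested over 30 slow cycles, only the three larger ones leave detectable net neighbor changes after a cycle. No additional measurement is needed.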